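A mass spectrometrist would expect the default collision energy to break most peptides into useful fragments. But peptides carrying more charges than basic side chains can do best at about half that energy, probably because a loosely held proton makes them fragile. At the default, they look like poor targets.

Likewise, the repair enzyme APE1 cuts DNA at missing bases in its standard buffer, but barely touches such sites with a peptide attached. With little magnesium and slight acidity it slowly cuts those too, for unknown reasons. I see a common pattern: apparent failures can be candidates tested outside their working range.

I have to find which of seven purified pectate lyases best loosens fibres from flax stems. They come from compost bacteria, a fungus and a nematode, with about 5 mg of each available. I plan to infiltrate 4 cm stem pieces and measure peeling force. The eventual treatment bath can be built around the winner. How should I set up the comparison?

My candidates are a mixed lot, so any single recipe will probably lie nearer some optima than others. The lyases are my peptides or DNA sites, and pH is my collision energy. One convenient buffer could cost me the best enzyme. I have no counting rule to flag the vulnerable ones, so I must measure them all.

For purified lyases in leaves, buffer pH can make the difference between maceration and almost nothing. Stems may behave similarly, but that needs checking.

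I'll first follow polygalacturonate cleavage at 235 nm from pH 3.8 to 10, overlapping 50 mM acetate, MES, Tris and glycine. Each enzyme will then be dialyzed to its own optimum and infiltrated at 0.4 mg/mL with equal calcium. A second set will use one shared buffer, which should reveal whether the order shifts in flax. Every treatment gets neighbouring stem pieces given only its final dialysate, since acid or alkali might itself loosen fibres.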